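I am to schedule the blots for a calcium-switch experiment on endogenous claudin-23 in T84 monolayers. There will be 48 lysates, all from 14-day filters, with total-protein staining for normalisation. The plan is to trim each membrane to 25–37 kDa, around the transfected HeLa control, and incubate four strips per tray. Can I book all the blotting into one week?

Uneven loading is the usual worry, but the total-protein stain covers that. What bothers me is that we would discard material by a criterion borrowed from a different kind of sample. Rules modelled on the easy case lose whichever real cases differ from it. Electrophysiologists meet this with tiny tumour immune cells: leak distorts the voltage at which their small proton currents reverse, so criteria suited to robust cells would probably reject many good recordings.

My easy case is HeLa, where claudin-23 runs near 32 kDa. In T84 it runs near 130 kDa, probably as an SDS-resistant oligomer. I could spend all 48 lysates binning the signal.

The transfected lane cannot tell me where to cut, and the evidence for the high position is narrow, so I won't book that week yet. First I'll grow non-silencing controls and two independent knockdowns to day 14, resolve 15–250 kDa and image whole lanes. Bands that fall in both knockdowns are the ones I'll quantify. Then I'll schedule the series with one intact membrane per tray.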